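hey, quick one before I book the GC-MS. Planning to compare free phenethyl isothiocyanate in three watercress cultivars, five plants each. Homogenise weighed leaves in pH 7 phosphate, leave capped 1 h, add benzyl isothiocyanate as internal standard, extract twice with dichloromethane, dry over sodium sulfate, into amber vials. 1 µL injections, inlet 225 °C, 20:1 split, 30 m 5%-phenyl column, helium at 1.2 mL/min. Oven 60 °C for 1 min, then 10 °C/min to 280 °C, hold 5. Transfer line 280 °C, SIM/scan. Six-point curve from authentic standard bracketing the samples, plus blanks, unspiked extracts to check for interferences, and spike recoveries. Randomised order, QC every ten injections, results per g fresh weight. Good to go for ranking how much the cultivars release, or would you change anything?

My first question is whether benzyl isothiocyanate fairly stands in for the phenethyl compound in all three cultivars. They are close chemical relatives, both partition strongly into dichloromethane, and they should separate comfortably on this column and ramp. Their detector responses differ, but the authentic standard curve accounts for that. Native benzyl isothiocyanate in one cultivar would inflate the internal standard and depress that cultivar's result, but the unspiked extracts would reveal it.

Next I think about timing. The internal standard goes in after the hour of hydrolysis, so it cannot correct for product that has already reacted with leaf thiols and proteins, and that loss could vary between cultivars. Some glucosinolate might also become nitrile. Both would matter if you were estimating total precursor, but you want free isothiocyanate, so they are part of the property being compared. Adding the standard earlier would simply expose it to its own losses. Meanwhile, the buffer evens out differences in leaf acidity and favours isothiocyanate formation, and capping limits evaporation.

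Could the instrument treat extracts differently from standards? Leaf material can mask active sites in the liner or gradually foul it, changing the response. A small split injection and a similar internal standard limit that effect, spike recoveries would expose it, and randomised order with regular QCs keeps drift from masquerading as a cultivar difference. Thermal breakdown troubles sulforaphane, but phenethyl isothiocyanate lacks its fragile sulfinyl group and should tolerate a 225 °C inlet. Watercress normally releases enough that a 20:1 split should leave ample signal, and there is no evaporation step to lose the two compounds unequally. Leaf water content could affect the order, but fresh weight is a legitimate, stated basis for a vegetable eaten fresh.

I would book the GC-MS and go ahead as planned. I am fairly confident that the risk of the method misranking these cultivars is low, with the result describing free phenethyl isothiocyanate per gram of fresh leaf under your incubation conditions.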